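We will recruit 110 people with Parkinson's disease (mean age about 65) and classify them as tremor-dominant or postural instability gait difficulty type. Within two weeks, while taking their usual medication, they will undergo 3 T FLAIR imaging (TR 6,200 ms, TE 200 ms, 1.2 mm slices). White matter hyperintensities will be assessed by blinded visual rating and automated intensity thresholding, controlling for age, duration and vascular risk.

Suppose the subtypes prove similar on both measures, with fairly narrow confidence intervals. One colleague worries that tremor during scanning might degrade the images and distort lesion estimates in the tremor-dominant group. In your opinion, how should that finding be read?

Let's start with what FLAIR sees. It suppresses the signal from free fluid and shows tissue with a long T2 as bright, so gliosis, demyelination and extra tissue water stand out. Head movement can add bright ghosts that a threshold counts as lesions, or blur small lesions until they disappear. Thin slices take time to acquire, so our colleague's mechanism is physically reasonable.

Now let's ask what it would have to do. If the gait difficulty group really had substantially more lesions, motion would need to inflate the tremor group's estimates by about that same amount. Blurring that hid lesions in the tremor group would widen the gap. The inflation would also have to mislead both the algorithm and the raters. They share the same images, so they aren't fully independent, but a rater can usually tell repeating ghosts from periventricular caps and confluent patches.

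How much movement should we expect? Parkinsonian tremor mainly affects the limbs, sometimes the jaw, and seldom the head itself. Some is transmitted, but the head is supported and our patients are medicated. Dyskinesia can also move people in the other group. We would expect a few poor scans, which is far short of a group-wide bias that cancels a real difference. We can confirm this by comparing image quality between groups and repeating the analysis without the worst scans.

If the subtypes truly had similar burdens, we would see just what you describe: two measures agreeing, with intervals close around zero difference.

So we should read the finding as evidence that the subtypes, as classified here, have similar white matter hyperintensity burden after adjustment, with differences beyond the confidence limits being unlikely. Tremor artefact is an improbable explanation. The conclusion covers visible lesion burden, leaving open differences in precise location or in microstructure that FLAIR cannot show.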